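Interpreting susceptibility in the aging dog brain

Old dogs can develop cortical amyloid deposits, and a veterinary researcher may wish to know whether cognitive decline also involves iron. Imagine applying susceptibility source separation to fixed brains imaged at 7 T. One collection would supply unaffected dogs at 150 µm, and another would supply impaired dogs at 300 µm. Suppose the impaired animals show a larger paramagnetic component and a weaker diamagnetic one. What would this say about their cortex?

The group with the larger paramagnetic component also has voxels twice as wide. It is tempting to think this strengthens the finding, since coarse voxels tend to underestimate net susceptibility magnitude. Yet the separated components need not shrink together. In fixed amyloid-model mouse cortex at 9.4 T, downsampling and rerunning DECOMPOSE-QSM raises the paramagnetic mean and lowers the diamagnetic magnitude in the very same tissue. For dogs, another field strength and directly acquired coarse scans, this is a risk to check.

Obtain the complex data for the 150 µm scans and retain the central half of k-space along each axis, leaving the field of view unchanged. Repeat phase unwrapping, background removal, inversion and separation, since averaging completed maps would not test those stages. Then compare both component means across sizes in identical cortical regions, omitting prominent vessels and artifacts.

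Stable values mean that voxel size matters little over this range. A paramagnetic rise with a diamagnetic fall shows how much apparent disease effect resolution can create. Compare both collections at 300 µm through one pipeline before attributing the difference to biology.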